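An assay undercounts whenever its signal depends on a step that the real activity can skip.

Labelled nicotinic acid, for instance, can raise the coenzyme NAD+ in mice whose usual pathway is blocked, yet leave the product unlabelled. An enzyme probably swaps out the labelled ring, so counting label misses the response.

Likewise, a transistor sensor detects cortisol when a DNA strand binds it and changes shape. At certain temperatures binding continues without any signal, probably because the strand already has its bound shape.

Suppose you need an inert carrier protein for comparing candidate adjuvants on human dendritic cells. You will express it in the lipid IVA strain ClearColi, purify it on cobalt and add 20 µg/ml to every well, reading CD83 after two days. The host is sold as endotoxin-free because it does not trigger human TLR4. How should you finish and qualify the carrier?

"Inert" is here inferred from a single pathway, leaving activity through other pathways uncounted.

| Activity | Extra requirement | What is missed |
|---|---|---|
| NAD+ production | Keeping the label | Unlabelled product |
| Cortisol binding | Changing shape | Silent binding |
| Immune stimulation | Using TLR4 | Probably lipoproteins |

A contaminated carrier could raise the baseline and distort your adjuvant comparison.

**Treat it.** Polymyxin B resin strongly reduces these stimulants even without TLR4 activity. Start at 200 µl per milligram for eight hours at room temperature.

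**Verify it.** Use THP-1 reporters with added TLR4, MD2 and CD14, since sensitivity to synthetic TLR2 ligands alone is insufficient. Compare treated and untreated carrier at matched concentrations, aiming for buffer-level signal at 20 µg/ml.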